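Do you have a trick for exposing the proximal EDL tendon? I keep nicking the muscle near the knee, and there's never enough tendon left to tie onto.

The trick is to open up the side of the knee before cutting the tendon. It crosses the joint to the lateral femoral condyle, so most of its usable length is hidden. Assuming this is a mouse:

1. Pin the leg lateral side up with the knee slightly bent, and work under a dissecting microscope, keeping everything wet with buffer.
2. Cut the distal tibialis anterior tendon, peel that muscle up toward the knee and remove it. Stay superficial at the top, where the EDL lies directly underneath.
3. Cut and reflect the biceps femoris and fascia covering the outside of the knee.
4. Tug gently on the distal EDL tendon to identify the thin, shiny proximal tendon as it moves.
5. Open the tissue over it with fine spring scissors, keeping the blades parallel to the tendon and pointing away from the muscle.
6. Tie on 5-0 or 6-0 silk while the tendon is still attached, just clear of the fibers, then cut right against the femur.

Have a loose loop ready beforehand, and handle the muscle only by its sutures afterward.

If the tendon is still too short, take a chip of condyle with it and tie on the muscle side of the bone, which stops the knot slipping. A few practice legs from colleagues' spare carcasses will make the landmarks much easier to find.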